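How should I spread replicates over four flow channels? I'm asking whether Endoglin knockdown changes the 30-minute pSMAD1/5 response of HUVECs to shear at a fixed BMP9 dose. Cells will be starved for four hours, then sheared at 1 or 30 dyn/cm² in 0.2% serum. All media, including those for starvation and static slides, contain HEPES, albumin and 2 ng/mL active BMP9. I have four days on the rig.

Replication only helps if the conditions suit the question, and starving cells to test a co-receptor gives me pause. A protein that gathers ligand can seem essential merely because there is little to gather. That probably explains why Endoglin knockdown weakens the early response in plain 0.2% serum, although in 20% it makes no detectable early difference and raises the signal after a day.

That explanation needs a shortage, however, and your BMP9 is about forty times the half-maximal concentration for its receptor, ALK1. Your question is also confined to the early response at that dose, so keep the design.

Run control and knockdown at both shear levels together each day, with matched static slides. Use a fresh transfection for each day, rotate the channel assignments, and put each day's lysates on one gel. Analyse the four days as paired biological replicates, comparing knockdown with control within each shear level.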